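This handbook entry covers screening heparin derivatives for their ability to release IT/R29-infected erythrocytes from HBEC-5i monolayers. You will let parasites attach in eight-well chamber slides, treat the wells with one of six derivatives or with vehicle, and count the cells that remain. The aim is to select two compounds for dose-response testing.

A ranking made after the usual hour with trophozoites would mostly reflect noise, because rosetting IT/R29 scarcely binds that way. Overnight coculture from rings supplies around eight times as many bound cells.

1. Prepare unpurified rings at 5% parasitemia and 1% hematocrit in HBEC-5i medium. Informal experience suggests that magnetically purified mature cells just stick together.
2. Dispense 500 µl per well onto monolayers above 70% confluence. Leave them undisturbed overnight at 37°C in 5% CO₂ so binding can develop.
3. Detach the chambers and lay the slide face down on tube lids for 30 minutes in 10 ml of warm, bicarbonate-free RPMI, pH 7.2, in a 90-mm dish. Staining jars, anecdotally, dislodge bound cells.
4. Count ten fields, since parasites gather on occasional endothelial cells.
5. Before screening, compare this with one-hour trophozoites, because the gain isn't consistent between labs. Keep both static, match medium and wash, and include binding and nonbinding controls.
6. If rings bind clearly better, screen after overnight attachment, comparing each derivative with identically washed vehicle wells.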